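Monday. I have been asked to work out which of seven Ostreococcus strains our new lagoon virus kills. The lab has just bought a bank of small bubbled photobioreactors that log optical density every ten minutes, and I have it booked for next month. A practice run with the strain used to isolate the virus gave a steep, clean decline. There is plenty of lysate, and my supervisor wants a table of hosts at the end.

The natural first move is to infect replicate reactors and list those that crash. But however often I log density, I am only observing cells in suspension. A less susceptible strain may keep growing there and still clear in soft agarose. More reactors would not expose that, and my practice run offers little comfort, since a highly susceptible isolation host tends to lyse either way.

So I will split every starter between reactors and plates, with one lysate and matched light and temperature. Reactors get about 10^6 cells and 10^7 particles per ml, and run beside uninfected controls for fifteen days. For plates, I will set growing cells in 0.15% agarose, add duplicate 3 µl spots and read on day seven. I need both, because occasionally only liquid shows lysis.

I will also count particles at the start and end, since production can occur without a crash. Conflicts get a dilution series, where separate plaques would indicate propagation.

My table needs three columns: reactor lysis, plate lysis and virus production. Double negatives will read "no detected lysis".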